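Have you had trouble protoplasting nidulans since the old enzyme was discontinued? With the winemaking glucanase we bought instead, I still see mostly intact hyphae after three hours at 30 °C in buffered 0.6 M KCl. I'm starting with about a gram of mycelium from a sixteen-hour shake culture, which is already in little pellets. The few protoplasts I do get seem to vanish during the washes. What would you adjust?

I'd change the mycelium first, because enzyme barely penetrates pellets. Winemaking glucanases such as VinoTaste Pro generally work well on young hyphae.

- Inoculate fresh conidia at about 5 million per mL in supplemented complete medium and shake for 11 to 13 hours at 30 °C, harvesting before pellets form.
- Use plenty of enzyme, since these powders are mostly carrier. For VinoTaste, try about 64 mg/mL in 0.6 M KCl with citrate at pH 5.8, allowing 16 to 20 mL per gram. Digest for two hours at 30 °C and 100 rpm, checking every half hour.
- Filter through Miracloth, spin at about 1,800 × g for 10 minutes in a swing-out rotor with a gentle brake, and pipette off the supernatant, as the pellet is loose. Keep 0.6 M KCl in every wash, adding 50 mM calcium chloride for the last.

To trace the losses, examine the supernatant without diluting it in water. Intact protoplasts mean incomplete pelleting, while ghosts suggest lysis, so remake the buffer and avoid detergent residues. If recovery stays poor, layer the digest over 1.2 M sucrose, spin and collect the interface. If even young hyphae resist digestion, try another enzyme lot or add Yatalase for its chitinase activity.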